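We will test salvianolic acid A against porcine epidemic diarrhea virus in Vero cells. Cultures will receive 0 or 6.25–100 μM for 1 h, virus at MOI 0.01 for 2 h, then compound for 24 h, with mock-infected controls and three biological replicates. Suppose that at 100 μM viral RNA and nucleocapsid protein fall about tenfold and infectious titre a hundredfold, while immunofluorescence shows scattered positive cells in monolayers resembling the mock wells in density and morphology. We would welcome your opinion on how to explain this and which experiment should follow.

My first thought is whether there are simply fewer healthy cells making virus. Cell loss would have to approach 90% to explain a tenfold fall, which does not fit monolayers resembling the mock wells. Subtler metabolic stress remains possible with an oxidisable polyphenol at 100 μM, but gross toxicity is an unlikely explanation.

Next I compare the timescales. At MOI 0.01, about 1% of cells start infected, and 24 hours allows roughly two or three rounds. A three- to fivefold reduction per round could compound to tens or a hundredfold. Scattered positive cells fit restricted spread, but cannot identify the step affected. Nor does the larger fall in titre prove an assembly defect, since RNA and nucleocapsid include material that never becomes infectious. Compound carried into the titration should matter little, because a thousandfold dilution leaves at most 0.1 μM.

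I also wonder about trypsin, which many strains of this virus need for spread in Vero cells. If it is used, a typical few micrograms per millilitre is roughly 0.1–0.4 μM, so the compound is in several-hundredfold excess. Polyphenols can inhibit proteases, and substantial inhibition could give this pattern. Excess alone does not establish binding, however, and trypsin use is not stated, so I would treat this as one candidate mechanism.

My reading is that salvianolic acid A really reduces productive infection and spread in these cultures, at a stage still unknown. I would next run a single-cycle time-of-addition experiment, harvesting at roughly 8–10 hours, with compound present only before infection, only during adsorption, or only after entry. I would include virus preincubated with compound and then diluted, and measure cell-associated RNA and released infectivity. Alongside, I would measure viability in compound-treated uninfected cells and, if applicable, trypsin activity in the treated medium. That would separate effects on particles, entry and later replication.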